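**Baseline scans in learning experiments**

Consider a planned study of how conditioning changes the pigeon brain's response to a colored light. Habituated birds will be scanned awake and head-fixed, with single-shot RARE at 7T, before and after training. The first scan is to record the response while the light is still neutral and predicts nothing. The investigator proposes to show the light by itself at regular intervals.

This design is correct. Pigeons accustomed to scanning can appear to doze during passive viewing, and where a light-plus-water response is acceptable, dozing birds can be given a sip with each light at little cost to these images. Here, however, the light must remain neutral. Pairing it with water for a thirsty bird is itself conditioning, and would make it a reward cue during the baseline. Maintain normal access to water beforehand, monitor the eyes, flag any trials with closed lids, and present the light alone.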